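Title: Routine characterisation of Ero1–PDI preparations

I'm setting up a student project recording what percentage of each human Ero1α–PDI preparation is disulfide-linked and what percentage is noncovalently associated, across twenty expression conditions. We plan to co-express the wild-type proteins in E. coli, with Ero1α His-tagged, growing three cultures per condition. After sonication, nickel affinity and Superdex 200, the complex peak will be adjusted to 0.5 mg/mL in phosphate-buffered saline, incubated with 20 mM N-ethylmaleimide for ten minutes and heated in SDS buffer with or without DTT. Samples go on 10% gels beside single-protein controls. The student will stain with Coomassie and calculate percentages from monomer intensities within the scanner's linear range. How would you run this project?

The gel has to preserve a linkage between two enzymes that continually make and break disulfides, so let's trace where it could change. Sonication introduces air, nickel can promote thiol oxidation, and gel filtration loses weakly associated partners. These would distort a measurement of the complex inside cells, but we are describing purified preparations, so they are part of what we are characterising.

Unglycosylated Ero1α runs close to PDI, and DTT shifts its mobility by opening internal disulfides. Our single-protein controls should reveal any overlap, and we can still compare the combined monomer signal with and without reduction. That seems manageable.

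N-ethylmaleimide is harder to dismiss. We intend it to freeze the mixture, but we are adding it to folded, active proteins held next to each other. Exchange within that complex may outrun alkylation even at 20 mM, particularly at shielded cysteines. Which cysteine would do most harm if it escaped? PDI's active sites each have two, so when the first is bonded to Ero1α, the second sits beside the link, and its normal job is to break it. If the interface hides it, it could remain free until SDS and heat loosen the structure, then attack its neighbour before it is alkylated. The proteins would separate for good and look just like partners that had never been linked.

We thus risk undercounting linkage, perhaps badly, and inventing a noncovalent population. All three cultures could agree, and a plateau with more reagent or time would show only that the accessible thiols were capped. Even a low value after acid quenching would not prove noncovalent binding, since we do not know that it traps this complex completely. Removing the attacking thiol is a more direct test.

I would start with one pilot comparing wild type with the resolving-cysteine mutant, PDI C400A, checking that their linked bands migrate alike and reading subunit ratios from reducing lanes. Near-equimolar partners with much greater linkage in the mutant would implicate that cysteine, though the mutant can also accumulate a normally transient bond. Across the twenty conditions, the student should report “at least this percentage linked” beside the subunit ratio, and assign no noncovalent percentage.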